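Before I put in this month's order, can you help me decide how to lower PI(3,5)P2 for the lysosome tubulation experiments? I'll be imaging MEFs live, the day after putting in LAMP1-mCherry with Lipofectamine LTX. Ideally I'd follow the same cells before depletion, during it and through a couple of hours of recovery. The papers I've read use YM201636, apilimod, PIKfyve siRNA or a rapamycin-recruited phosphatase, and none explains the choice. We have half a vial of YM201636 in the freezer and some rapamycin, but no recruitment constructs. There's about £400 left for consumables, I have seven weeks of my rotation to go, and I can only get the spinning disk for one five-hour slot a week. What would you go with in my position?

Use the YM201636 you have, and order a small vial of apilimod, which should fit comfortably within £400. YM201636 acts quickly and washes out well, which suits following the same cells. Apilimod is more potent and selective, making it a good confirmation or replacement at 20 to 50 nM, though recovery may be slower. siRNA takes days and can't be washed out, while rapamycin recruitment is effectively irreversible and could take your whole rotation to establish.

Before imaging, wash all wells at least three times with warm complete medium, since YM201636 can precipitate with leftover transfection reagent, lowering the dose. For each slot, allow 30 minutes for setup, 20 for baseline, 45 to 60 in 800 nM YM201636 and two hours or more for recovery. To remove the drug, wash four times on stage with warm medium, using saved positions. Take short, low-power bursts at about one frame per second, since tubules are light sensitive, and run a DMSO well alongside.

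First, test treatment and washout on an ordinary phase microscope, comparing identically washed LTX-transfected and untransfected MEFs. It's uncertain how much drug is lost with LTX, so look for crystals too. Vacuoles should appear within an hour or two and recede after washing. If neither dish responds, suspect the old stock. If only the transfected dish responds poorly, add more washes before dosing. Failing that, use less lipid, wash it off after four hours and wait 48 hours, or electroporate.

Choose the shortest exposure that works, because huge vacuoles recover slowly. That leaves one slot for optimisation, three for repeats, two for apilimod and one spare.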